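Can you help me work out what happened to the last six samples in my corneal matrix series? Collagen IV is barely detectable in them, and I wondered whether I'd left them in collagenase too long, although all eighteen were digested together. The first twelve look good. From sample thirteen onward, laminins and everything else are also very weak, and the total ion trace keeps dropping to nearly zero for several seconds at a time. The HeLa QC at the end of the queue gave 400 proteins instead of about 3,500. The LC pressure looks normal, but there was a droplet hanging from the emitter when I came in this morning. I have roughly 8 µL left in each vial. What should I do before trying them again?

This looks like an electrospray failure starting around sample thirteen. The signal dropouts and hanging droplet point to unstable spray, and the poor HeLa run clears your collagenase step. The remaining digests are probably fine.

The likeliest cause is a fouled or damaged emitter, followed by poor high-voltage contact or emitter position, then bubbles or a small leak near the tip. All can occur at normal pressure.

1. Stop the queue and cap the six vials. Keep them at 4 °C if you can rerun within a day or so, or otherwise freeze them.
2. With the voltage off, remove the droplet and inspect the tip under magnification. I'd replace the emitter, or clean it according to the maker's instructions if it is built into the column.
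3. Check the voltage connection, tip position and fittings. Restart at your usual setting, typically 1.8 to 2.2 kV for nanospray, and watch for 10 to 15 minutes at starting conditions, where droplets form most readily.
4. If it still sputters, look for bubbles, purge the pumps and remake the last fitting. If the spray is steady but the signal is weak, clean the ion transfer tube or inlet and check the calibration.
5. Run a blank and then HeLa, and wait for a steady trace and roughly your usual 3,500 proteins. If it still fails, infuse calibrant. A good signal points to the LC or nanospray assembly, while a poor one warrants a service call.
6. Spin the samples hard for 10 minutes and transfer them to low-volume vials, since matrix particles may have fouled the tip. Check that the remaining volume covers your injection plus the needle's dead volume.
7. Inject one of the good samples first, then one failed sample. If both look right, run the other five and finish with HeLa.

Exclude the six failed runs instead of normalizing them. Check samples eleven and twelve for early dropouts too, and use the repeated good sample to judge whether the two batches are comparable.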